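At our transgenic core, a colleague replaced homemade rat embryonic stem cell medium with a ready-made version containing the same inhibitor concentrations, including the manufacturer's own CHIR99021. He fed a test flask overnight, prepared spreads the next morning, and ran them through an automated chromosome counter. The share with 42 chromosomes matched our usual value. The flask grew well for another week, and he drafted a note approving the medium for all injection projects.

Approval should wait, because he counted too early. The ready-made medium introduces another source of CHIR99021, which can double aneuploidy or worse over about three passages. One night allows few divisions in which errors could arise, and the following week's healthy growth would not disclose them.

Keep project cells in homemade medium. Split a karyotyped vial between the two media, complete at least three two-day passages, and then count at least 55 spreads from each. Review the images blind, since broken spreads mimic chromosome loss, and confirm by banding.

For euploid proportions a (homemade) and b (ready-made), from m and n spreads, calculate (a − b) ± 1.96 × √[a(1 − a)/m + b(1 − b)/n]. Approve only if b meets the core's injection threshold and this interval excludes an unacceptable decline, adding spreads if necessary. Otherwise, retain the homemade medium and unexposed cells.

How commonly sources differ is unknown, and a failure here would implicate the whole medium without isolating the inhibitor. Record the lots, and recheck chromosomes before injecting.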